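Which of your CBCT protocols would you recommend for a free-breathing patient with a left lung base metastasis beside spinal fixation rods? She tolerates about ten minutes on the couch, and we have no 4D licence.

I would use a slow, full-rotation 3D thorax protocol lasting 60 to 120 seconds, with iterative reconstruction and metal artefact reduction if available. It averages many breaths, giving a target you can match without 4D. Preset names vary by machine, so have your physicist confirm the closest one.

1. Start at 120 to 125 kV, or 140 kV if commissioned, which penetrates the rods better. If streaks hide the lesion, increase the mAs or try the pelvis preset, accepting the extra dose.

2. Keep her arms up if comfortable, and check gantry clearance beforehand because the isocentre may be lateral.

3. Register to the average planning CT, or a free-breathing CT if that is all you have. Match the spine first, then adjust in a lung window so the blurred lesion lies within the ITV. Exclude the rods from the automatic match region, and recheck cord position after shifting.

4. Allow roughly three minutes for setup, two for imaging, two for matching and three for delivery, with the clinician already at the console.

A fast or partial-arc scan is the fallback if she cannot stay still, but it may misrepresent the tumour's average position. At around six seconds, a very mobile basal lesion can appear only at exhale, where it dwells longest, so centring it in the ITV would misalign her. Metal artefact reduction may bring this on at smaller excursions. How much it affects patients is uncertain, so check against a slow scan before relying on it. Breath-hold imaging is better only if she is also planned and treated that way.

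If possible, try the protocol before her first fraction, with analgesia beforehand if pain is what limits her.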